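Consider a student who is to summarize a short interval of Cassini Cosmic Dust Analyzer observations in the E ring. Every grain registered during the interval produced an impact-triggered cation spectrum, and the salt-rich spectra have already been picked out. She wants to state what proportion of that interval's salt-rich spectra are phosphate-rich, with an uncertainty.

A subtype's proportion is its count divided by the count of its parent class. For phosphate-rich E-ring grains, the choice of parent class needs care when the data mix impact-triggered and ion-triggered recordings. In the 2004–2008 observations, recognized examples fall mainly among the former, and the whole-class proportion is lower than the impact-only proportion by a factor approaching three.

Here, every recording began on impact. The salt-rich class and its impact-triggered portion are the same set of spectra, so there is only one denominator and the ordinary calculation applies.

The student calibrates each mass scale on the lines at 23 and 63 u. She marks a spectrum as phosphate-rich when those lines are accompanied by peaks at 125, 165 and 187 u, each within 1 u. With k such spectra among N salt-rich ones, the proportion is p = k/N and its standard error is √[p(1−p)/N]. She reports that single proportion for the interval, together with its error and the two counts.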